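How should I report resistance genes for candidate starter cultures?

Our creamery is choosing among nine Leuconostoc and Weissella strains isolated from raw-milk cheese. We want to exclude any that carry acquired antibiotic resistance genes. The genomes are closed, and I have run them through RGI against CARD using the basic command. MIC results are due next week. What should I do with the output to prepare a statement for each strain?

Most people would declare a strain clear if RGI lists nothing, but that shows only that nothing passed its bitscore cutoffs. Some cutoffs lie so near the reference's own score that a full-length gene with a handful of amino acid changes is graded Loose and never printed. That matters particularly for organisms with few representatives in CARD.

Run `rgi main` again with `--include_loose`, and expect plenty of irrelevant matches. Shortlist protein homolog hits of any grade that reach 80% identity, measure 80–120% of the reference length and align along most of it. Treat those numbers as provisional. Order the hits by identity, see where the gap falls, and review near misses.

Then put all nine genomes through ResFinder without discarding partial-identity matches. Accept intact genes on which the tools agree, and align the others against their references. When the MICs arrive, search the annotation for candidates behind any unexplained resistance.

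Your statement should say "not detected" and give versions and thresholds. The frequency of these misses is unknown, so include a known carrier if available.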